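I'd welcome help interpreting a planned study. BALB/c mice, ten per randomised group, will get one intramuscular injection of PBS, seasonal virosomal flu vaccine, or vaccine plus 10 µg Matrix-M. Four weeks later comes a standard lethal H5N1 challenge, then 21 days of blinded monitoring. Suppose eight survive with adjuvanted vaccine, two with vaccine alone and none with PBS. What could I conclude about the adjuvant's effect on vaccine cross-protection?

You could conclude that adding Matrix-M improves the seasonal vaccine's cross-protection against lethal H5N1 in these mice, raising survival from 20% to 80%.

The key comparison is between the two vaccinated groups, which differ only in the adjuvant. Eight of ten versus two of ten gives a two-sided Fisher's exact p of about 0.02. The benefit looks large, although ten mice per group leaves its exact size uncertain. The deaths of all PBS controls confirm that the challenge was lethal, while two survivors versus none is too small a difference to establish protection by the vaccine alone. Randomisation and blinding guard against bias, and 21 days covers the period in which influenza deaths normally occur.

With no adjuvant-only group, one might ask whether Matrix-M protects by itself through innate stimulation. That would be a serious possibility if the challenge came a day or two after dosing. However, its innate effects are concentrated in the injected muscle and draining lymph nodes and subside within days. A single intramuscular dose is very unlikely to rescue most mice from a lethal lung infection four weeks later, when vaccine-induced adaptive immunity is well established.

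The sound interpretation is therefore that Matrix-M strengthened or broadened the response to the vaccine enough for one dose to protect most animals from death caused by a different influenza subtype.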